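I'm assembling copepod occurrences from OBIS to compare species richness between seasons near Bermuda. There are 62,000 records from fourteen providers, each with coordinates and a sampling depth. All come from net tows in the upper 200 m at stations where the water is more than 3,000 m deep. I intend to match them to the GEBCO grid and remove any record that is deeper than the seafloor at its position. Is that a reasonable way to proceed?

Yes, go ahead. That filter becomes costly in compilations rich in shelf and bottom sampling, where it can remove around half the records with depths, probably because small errors push near-bottom samples beneath the mapped seabed. Your nets stayed at least 2,800 m above the bottom. Ordinary errors in position, tow depth or bathymetry will not bridge that distance.

Express both depths in metres, positive downward, remembering that GEBCO stores ocean depths as negative elevations. Extract the grid value for each record and calculate sampling depth minus seafloor depth. Remove records with a positive result, log how many there were, and use the rest as water-column records for your seasonal comparison.

You should lose almost nothing. Losses from this filter are inconsistent across collections, so confirm that by reading the count before you save the cleaned table. Any failure here probably reflects a real mistake, such as a mistyped coordinate or depth, and is worth passing on to the provider.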